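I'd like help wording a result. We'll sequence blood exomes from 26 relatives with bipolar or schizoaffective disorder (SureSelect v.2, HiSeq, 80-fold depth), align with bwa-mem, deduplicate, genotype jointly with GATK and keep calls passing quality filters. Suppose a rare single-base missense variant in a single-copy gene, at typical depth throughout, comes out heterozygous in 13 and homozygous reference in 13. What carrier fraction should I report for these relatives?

Let's ask what differs between our two sets of 13 besides the variant. They share the tissue, capture kit and pipeline, but one error would not cancel: baits and alignment favour the reference allele, so we could miss heterozygotes. How strong would that bias need to be? At about 80 reads, we expect roughly 40 to carry the variant, and a single mismatch barely affects a long capture bait or bwa-mem. Even a 60:40 skew leaves about 32 variant reads, whereas a confident reference call needs almost none.

Could we have false carriers instead? Random errors of well under 1% per base cannot supply half the reads. Mismapped reads from a paralogue could, but our gene is single-copy, and this is a filtered substitution at ordinary depth. Neither risk is likely to move even one genotype, and with all 26 called, our denominator is intact.

We should report 13 of 26, or 50%: "The variant was heterozygous in 13 of 26 sequenced relatives with bipolar or schizoaffective disorder (50%); the other 13 were homozygous for the reference allele." That describes these relatives, without implying a population frequency or an association with illness.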